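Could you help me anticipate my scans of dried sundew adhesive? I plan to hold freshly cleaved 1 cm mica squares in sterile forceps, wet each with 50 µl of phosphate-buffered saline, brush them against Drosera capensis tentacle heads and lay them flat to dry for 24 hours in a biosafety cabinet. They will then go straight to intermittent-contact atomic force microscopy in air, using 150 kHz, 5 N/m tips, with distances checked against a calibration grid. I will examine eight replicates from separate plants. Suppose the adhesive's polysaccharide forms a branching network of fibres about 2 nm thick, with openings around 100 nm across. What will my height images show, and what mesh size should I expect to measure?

The detail that stands out is the phosphate-buffered saline, which dries on the mica without a rinse. It contains roughly 10 mg of salt per ml, so 50 µl leaves about 0.5 mg. Spread over 1 cm², that is a layer averaging roughly 2 µm thick, about a thousand times the height of your fibres. Even if brushing removed nine tenths of the liquid, salt would still overwhelm them.

Your height images will therefore mostly show salt crystals, terraces and branching dendrites mixed with dried mucilage, with some areas too rough to track. Thinner patches may look convincingly like a network, but drying salt with polymer can produce such patterns, and topography cannot tell you what they are made of. You should not expect to recover the 100 nm mesh, and any spacing you measure could reflect crystallisation. Eight plants would reproduce the same artefact, and the calibration grid only verifies distances.

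Instead, dilute the mucilage in ultrapure water, let it adsorb for a few minutes, rinse gently with water and dry. Try several dilutions, and if adhesion is poor, use aminosilane-treated mica. Scan blanks prepared identically without adhesive alongside them.

On a clean, thin deposit, look for strands about 1 to 2 nm high, widened by the tip, with openings somewhat under 100 nm if the network survives intact. Report that as the dried, adsorbed mesh, since dilution and drying can change its spacing.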